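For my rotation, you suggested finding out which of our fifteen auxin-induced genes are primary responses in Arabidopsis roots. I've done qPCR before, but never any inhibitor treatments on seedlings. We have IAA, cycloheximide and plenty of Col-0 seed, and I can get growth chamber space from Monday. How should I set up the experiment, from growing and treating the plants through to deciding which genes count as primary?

Use four treatments: vehicle, IAA, cycloheximide (CHX), and CHX plus IAA. Primary genes are those that IAA still induces when translation is blocked.

- Sterilise seed and stratify for two days at 4°C, starting now. Grow vertically for six or seven days on half-strength MS agar at 22°C in long days. Sowing on nylon mesh makes transfers much easier.
- Let seedlings settle in liquid half-strength MS for two hours. Pretreat with 50 µM CHX or vehicle for 30 minutes, then add 1 µM IAA or vehicle, keeping CHX present and solvents matched.
- Harvest at 30 minutes and 2 hours, quickly cutting and freezing about 50 roots per sample. Do three independent replicates.
- DNase-treat the RNA and normalise to PP2AA3 and UBC21, checking that both stay stable. Include IAA5 or IAA19 as a positive control.

Compare CHX plus IAA with CHX alone, because CHX itself induces many auxin genes as their Aux/IAA repressors decay. I'd call a gene primary if it reproducibly rises at least twofold in that comparison, and probably secondary if it responds to IAA alone but loses that response in CHX. Judge each gene at the first harvest where IAA induces it, since RNA building up in CHX might hide an earlier inhibition. For genes that respond only at 2 hours, check 1 hour too.

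If CHX alone induces a gene so strongly that IAA adds nothing, leave it unresolved and try a shorter pretreatment. Induction within 15 minutes without CHX would also support a primary response.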